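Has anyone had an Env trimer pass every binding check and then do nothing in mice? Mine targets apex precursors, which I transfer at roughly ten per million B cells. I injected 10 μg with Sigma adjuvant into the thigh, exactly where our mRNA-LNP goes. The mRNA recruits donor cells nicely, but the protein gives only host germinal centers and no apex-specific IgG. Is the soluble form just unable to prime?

You can't tell until you try it intraperitoneally. Copying the mRNA route can hide a perfectly usable apex trimer in that adjuvant, for reasons that remain unproven. Mix 10 μg in 100 μL of PBS with 100 μL of Sigma adjuvant for at least 25 minutes, inject it all intraperitoneally, and look for specific donor germinal center cells in the spleen on days 8 and 13. Run your thigh protocol alongside as a route control, since the evidence covers just one formulation and yours may differ.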